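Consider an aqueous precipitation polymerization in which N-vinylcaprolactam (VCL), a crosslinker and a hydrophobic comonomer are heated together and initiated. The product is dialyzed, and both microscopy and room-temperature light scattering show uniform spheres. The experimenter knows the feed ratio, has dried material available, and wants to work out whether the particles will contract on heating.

The faster monomer enters particles first. A responsive shell follows only if VCL then joins them. Hydrophobic groups near the backbone can prevent this, possibly by making growing chains too hydrophobic. Thus 15 mol% of a short-spacer pyrazole methacrylamide can yield uniform, unresponsive spheres of almost pure comonomer. Neither feed nor shape establishes composition, so we must derive it from the product.

A proton NMR integral I is proportional to moles times proton count H. For a weighed dry sample in deuterated chloroform, an internal standard shares the proportionality constant, which cancels to give comonomer moles:

n = n_standard × (I/H)/(I_standard/H_standard).

Comonomer of molar mass M accounts for nM of the sample's m grams. Neglecting crosslinker, the remainder is VCL, so v = (m − nM)/139.2 and the comonomer fraction is n/(n + v).

As this fraction approaches one, nothing remains to drive collapse, and sizes at 20 and 50 °C should coincide.

It follows that giving VCL a head start, about three minutes, reduces enrichment. Long-spacer pyrazole methacrylates avoid it at 5–15 mol%, although the roles of spacer and polymerizable group remain unseparated.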